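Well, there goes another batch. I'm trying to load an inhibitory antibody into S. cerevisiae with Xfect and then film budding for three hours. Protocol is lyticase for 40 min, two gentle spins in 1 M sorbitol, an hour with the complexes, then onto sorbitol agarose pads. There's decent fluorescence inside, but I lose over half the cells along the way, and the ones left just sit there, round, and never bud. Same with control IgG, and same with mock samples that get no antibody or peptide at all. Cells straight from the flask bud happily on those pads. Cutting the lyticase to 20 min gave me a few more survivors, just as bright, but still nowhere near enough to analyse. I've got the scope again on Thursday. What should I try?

Leave out the lyticase. Xfect carries even proteins larger than IgG into intact S. cerevisiae about as well as into spheroplasts. Your mocks clear the antibody and peptide, and the flask cells clear the pads, which leaves digestion and handling. Spheroplasts burst easily and must rebuild a wall before budding, so even the survivors are unlikely to bud within your three hours.

Before Thursday, run a pilot on intact cells with labelled control IgG:

- Harvest from YPD at OD600 about 0.5. Wash and resuspend at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, without salt. Run PBS alongside, since buffer strongly affects uptake and the best choice may vary with the yeast.
- Complex 5 µg of antibody with Xfect for 30 minutes at room temperature, then incubate with cells for an hour. Include antibody without peptide as a background control.
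- Wash with PBS and allow 30 minutes in YPD at 30°C before mounting. You no longer need sorbitol.
- Score survival, internal fluorescence and new buds after 90 minutes on pads. An ordinary microscope will do for budding.

Take the brightest condition in which the fluorescent cells themselves bud. Include a viability dye, since dead yeast can be the brightest in the field, and look for signal through the cell rather than a rim or just the vacuole.

If even undigested cells stall, suspect the hour in delivery buffer and cut it to 30 minutes.

If loading is weak, titrate the antibody, then try a Fab fragment after checking that it still inhibits. Electroporating intact cells with desalted antibody is the other fallback, starting at 1.5 kV in a 2 mm cuvette in cold sorbitol.

On Thursday, film control IgG alongside the inhibitor, since an arrest only means something if those cells bud. If both bud, check that the antibody reaches its target, as internal fluorescence can be trapped in endosomes.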